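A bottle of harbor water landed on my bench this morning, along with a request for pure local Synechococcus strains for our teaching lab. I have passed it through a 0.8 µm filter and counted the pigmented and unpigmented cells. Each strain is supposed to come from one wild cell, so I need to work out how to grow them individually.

Lone cells may fail without heterotrophs, yet pour plates probably let contaminants swim to colonies. I will therefore embed 100,000 live Alteromonas cells/mL in 0.3% Pro99 agarose and overlay a 0.2 µm filter, which passes their chemical support. I will spot about one Synechococcus per 10 µL drop and dry the spots completely to stop swimming. Colony counts matching the input would support clonality. Experience with direct seawater isolation is limited, and heterotrophs abound, so I will check picks with broth and SYBR staining, expecting to replate.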